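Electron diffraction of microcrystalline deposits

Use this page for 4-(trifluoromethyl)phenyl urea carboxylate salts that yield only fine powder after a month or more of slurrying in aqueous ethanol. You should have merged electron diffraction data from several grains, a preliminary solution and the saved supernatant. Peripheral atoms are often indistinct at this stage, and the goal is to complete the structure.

Confirm that CF₃ has survived before fitting it, because prolonged wet storage can convert it to COOH. The frequency is unknown.

1. Calculate a difference potential map with the terminal atoms omitted, since restraints would impose your assumption. Planar carboxyl has two lobes about 123° apart, while CF₃ has three or a ring.
2. Measure accurate negative-ion masses of the supernatant and washed powder, since electron scattering distinguishes oxygen from fluorine poorly. A 23.998 Da deficit indicates conversion.
3. Reserve disorder models for confirmed fluorine. If carboxyl is present, correct the atoms and formula.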